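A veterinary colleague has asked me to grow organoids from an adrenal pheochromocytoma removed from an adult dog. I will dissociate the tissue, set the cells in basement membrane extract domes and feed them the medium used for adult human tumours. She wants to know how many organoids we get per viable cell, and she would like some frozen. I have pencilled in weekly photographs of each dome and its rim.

Those photographs could miss the organoids. In adult human cultures, they can emerge outside the matrix from about day 14, while cells inside form a web that contracts into a separate dense cluster. I could end up counting and freezing that cluster instead. The human evidence is thin and dogs may differ, so I will scan wall to wall at plating and weekly to see where mine grow. I will check spent medium before discarding it, collect the medium and floor rinses before dissolving the dome, and keep dense clusters separate and out of the yield.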